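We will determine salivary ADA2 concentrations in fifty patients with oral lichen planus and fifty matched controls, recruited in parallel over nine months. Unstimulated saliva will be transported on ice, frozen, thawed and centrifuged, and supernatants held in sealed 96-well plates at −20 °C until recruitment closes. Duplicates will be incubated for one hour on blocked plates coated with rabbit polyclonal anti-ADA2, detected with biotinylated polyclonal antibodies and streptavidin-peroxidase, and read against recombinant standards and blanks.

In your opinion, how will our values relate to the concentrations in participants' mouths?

Let's follow ADA2 from the mouth to the well. We collect some dissolved in fluid, some inside leukocytes and perhaps some associated with mucus. Ice slows degradation, but we freeze before spinning, so broken cells can release ADA2 while precipitated mucins can carry some into the pellet. Could either dominate? ADA2 is a soluble, secreted protein, and most salivary cells are epithelial cells and neutrophils, whereas its main producers are monocytes and macrophages. We would expect modest shifts, with most remaining in the supernatant. Bleeding erosions could add more, though that ADA2 really was in the mouth.

Next, the supernatant sits for up to nine months. Sealing limits water loss, and abundant salivary proteins compete for the plastic, limiting adsorption. Some deterioration at −20 °C is plausible, but ADA2 is a fairly robust protein, and polyclonal antibodies can recognise it even after activity or individual epitopes are lost. Because we recruit in parallel, both groups have similar storage times, so proportional losses should largely cancel between them. Their exact size would need a stability check.

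Then we capture for one hour. We may leave some antigen unbound, but we do so with the standards too, so incomplete capture matters only if saliva behaves differently from the calibrator. Freezing and spinning reduce viscosity, which helps. Agreement across dilutions and recovery of an added spike would show whether an appreciable matrix effect remains.

We should therefore expect our values to track the concentrations in participants' unstimulated whole saliva and to support a fair comparison between groups. They will be approximate, possibly somewhat low, measures of soluble immunoreactive ADA2 in recombinant-standard equivalents, with no clear reason to expect a gross distortion. They describe the mixed saliva at collection, so concentrations at a lesion's surface may differ.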